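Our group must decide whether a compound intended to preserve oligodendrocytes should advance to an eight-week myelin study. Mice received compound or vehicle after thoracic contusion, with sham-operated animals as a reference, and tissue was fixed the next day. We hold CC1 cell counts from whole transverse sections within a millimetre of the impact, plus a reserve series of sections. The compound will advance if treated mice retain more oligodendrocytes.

We will first recount grey matter in the reserve series, requiring a SOX10-positive nucleus in every CC1-positive cell scored as an oligodendrocyte. By this time after contusion, nearby neurons can also label with CC1. Our existing totals could therefore favour a compound that spares neurons, or penalise one that reduces their CC1 labelling. The sham reference would expose neither error, because its neurons lack this labelling.

Grey and white matter densities will be calculated separately for each animal at matched distances from the impact. CC1 alone remains acceptable in white matter.

We will also co-stain for NeuN to estimate the neuronal share of the original counts in each arm. This labelling is poorly characterised, so we cannot assume it cancels between treatments. Large cells with large, pale nuclei will be flagged as possible neurons even when NeuN is faint.

The decision will rest on confirmed grey matter counts and on white matter counts. If restaining fails, we will judge white matter preservation only and record the grey matter cells as unresolved and potentially neuronal.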